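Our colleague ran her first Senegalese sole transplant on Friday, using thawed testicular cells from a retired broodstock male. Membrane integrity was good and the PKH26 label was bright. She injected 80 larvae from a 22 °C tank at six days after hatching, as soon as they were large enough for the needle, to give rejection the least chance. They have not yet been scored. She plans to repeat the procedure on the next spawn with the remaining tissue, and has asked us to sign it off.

Change the recipients' age before repeating this. Six-day sole are still pelagic, and immature immunity does not make them good hosts: expect donor cells in about a tenth at best. Larvae just entering metamorphosis are more than twice as likely to incorporate them. She should follow the next spawn daily and inject at roughly 5.2 mm, around day 10 in that tank, when an eye may be starting to shift. Waiting until they have settled loses the advantage. Evidence for the precise timing is slim, so she should score both rounds at three weeks.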